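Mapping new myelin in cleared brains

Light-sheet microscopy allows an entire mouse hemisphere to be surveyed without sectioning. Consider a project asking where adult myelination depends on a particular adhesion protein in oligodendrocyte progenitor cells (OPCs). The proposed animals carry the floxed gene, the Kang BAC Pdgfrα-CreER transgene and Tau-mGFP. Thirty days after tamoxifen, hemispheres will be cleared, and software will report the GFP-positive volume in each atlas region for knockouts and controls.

A map made this way could report fluorescence of unknown origin as new myelin. The Kang driver is OPC-specific with Rosa26-YFP, yet with Tau-mGFP it can label tissue so broadly that lineage cells cannot be picked out, even after a single tamoxifen dose. Software will return a volume regardless. Neuronal recombination is a possible but untested explanation, and the observation itself rests on little evidence.

Build the imaging animals with the weaker Rivers Pdgfrα-CreERT2 driver. First inspect ordinary sections stained for GFP and PDGFRα at days 7 and 30, including vehicle and Cre-negative animals, and proceed only if single lineage cells stand out. Even then, GFP volume is not myelin volume. Separate PDGFRα-positive OPCs, PDGFRα-negative cells lacking internodes, and myelinating cells bearing internodes. Compare genotypes only when their labeled OPC fractions agree.

Because roughly half of OPCs escape recombination, an apparently unaffected region needs a second test. In Kang animals lacking Tau-mGFP, provide EdU in drinking water (0.2 mg/mL) for about 24 days from day 7. After confirming near-complete OPC labeling, compare regional densities of cells positive for both EdU and CC1.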